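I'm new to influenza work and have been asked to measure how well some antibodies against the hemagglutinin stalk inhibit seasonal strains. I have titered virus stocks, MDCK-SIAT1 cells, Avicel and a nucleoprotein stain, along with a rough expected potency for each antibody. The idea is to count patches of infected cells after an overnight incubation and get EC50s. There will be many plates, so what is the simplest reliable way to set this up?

Most people would begin by premixing antibody with virus, infecting, and washing everything off before adding a plain overlay. That seems reasonable for a fusion blocker, but it can make a stalk antibody appear about ten times less potent. A patch only becomes countable if infection spreads, and antibody present overnight can prevent that. Your priority is therefore to have antibody in the overlay.

1. Grow cells to confluence in 24-well plates, and choose an inoculum giving 30 to 60 foci per well.

2. Prepare about eight threefold antibody dilutions centered on the expected EC50 for continuous exposure. If you expect 0.6 μg/ml, go from 30 down to 0.014 μg/ml.

3. For the first run, set up three arms, at least in triplicate, with untreated controls. The continuous arm gets antibody during preincubation, adsorption and overlay. The overlay-only arm gets it after adsorption. The washout arm gets it only during preincubation and adsorption, and needs a series extending to about 100 times the expected EC50.

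4. Adsorb for one hour at 37°C, remove the inoculum and wash. Add 0.5% Avicel overlay, with antibody at full final concentration in the first two arms.

5. Incubate for 16 to 20 hours, fix, and stain for nucleoprotein.

6. Count only patches of five or more infected cells. Settle this rule in advance, because counting lone cells would hide blocked spread.

7. Compute 100 × (1 − treated foci / untreated foci), fit it against log concentration, and divide each arm's EC50 by the continuous value.

If the overlay-only ratio is one within replicate variation, skip preincubation from then on. A large washout ratio tells you that the antibody needs to be present during replication.

The shortcut rests on a single antibody in a single cell line, so check each antibody and subtype. Don't assume it carries over to attachment blockers or single-cycle assays, and always report your timing and counting rule.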